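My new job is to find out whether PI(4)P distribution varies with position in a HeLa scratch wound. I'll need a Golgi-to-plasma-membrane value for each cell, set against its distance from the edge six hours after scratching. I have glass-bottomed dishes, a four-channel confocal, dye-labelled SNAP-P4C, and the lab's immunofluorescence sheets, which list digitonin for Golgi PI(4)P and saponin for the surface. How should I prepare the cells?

Those sheets were written for one kind of detector, and I'll be using another. What a stain reveals depends on reagent and preparation together, so a restriction can look like a property of the target when it only applies to one way of seeing it.

Here the restriction belongs to antibodies. If I obey it, my numerator comes from one dish and my denominator from another. No cell gets a ratio, and differences between wounds could pass for redistribution.

I couldn't deduce how the recombinant probe behaves, and the reason it differs is unknown, but in HeLa it labels plasma membrane, Golgi and endosomes at once. So I'll use a single preparation and follow the whole recipe. That means 20 minutes in 4% paraformaldehyde with 0.2% glutaraldehyde, added at 37°C, then an ammonium chloride quench. Next come 45–60 minutes on ice in 500 nM probe, 0.5% saponin and 5% BSA, cold washes, and a 2% paraformaldehyde post-fix. I'll mask compartments by their markers and treat each background-subtracted ratio as a relative index.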